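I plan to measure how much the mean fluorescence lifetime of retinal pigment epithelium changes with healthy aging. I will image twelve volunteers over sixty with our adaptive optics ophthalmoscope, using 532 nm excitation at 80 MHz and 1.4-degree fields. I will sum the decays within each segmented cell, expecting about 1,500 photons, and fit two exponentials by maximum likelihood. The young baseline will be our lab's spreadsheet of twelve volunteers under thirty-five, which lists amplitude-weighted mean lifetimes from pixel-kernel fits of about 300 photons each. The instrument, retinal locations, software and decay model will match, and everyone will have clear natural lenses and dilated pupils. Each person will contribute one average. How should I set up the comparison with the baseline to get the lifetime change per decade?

The tempting calculation is to subtract the spreadsheet mean from your older group's mean and divide by the age gap. That works only if both analyses would return the same lifetime from the same tissue.

Matching the instrument, locations and decay model removes most reasons they wouldn't. Incomplete decay between pulses is handled by the same model, and one average per person avoids treating cells as independent. Older lenses can fluoresce more even when clear, but 532 nm excitation and confocal detection through a dilated pupil should keep that contribution small.

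What remains is that your young values come from about 300 photons per fit and your older values from about 1,500. Two-exponential fits are poorly constrained at 300 photons, and maximum likelihood is not generally unbiased at low counts. The amplitude-weighted mean is particularly sensitive to errors in the short component. Averaging many fits reduces scatter but preserves bias, and fitting a summed cell decay need not equal averaging its kernel fits. Because the analysis changes exactly where the age group does, any offset would look like aging. Its size and direction can't be known from these facts, and a bright reference dye could agree under both methods without exposing it.

Since your baseline is a spreadsheet of fitted values, I would make the older data match it. Analyze the older recordings with the original pixel-kernel procedure at about 300 photons per fit, randomly thinning photons if necessary, with the same thresholds and averaging. Keep the whole-cell fits out of the age comparison.

Then divide the difference between group means by the difference in mean age in decades, scaling the Welch confidence interval from the twelve values per group likewise. Report this as an average cross-sectional change, since you have no middle-aged volunteers to establish linearity. I am confident this removes most of the fitting mismatch, and I tentatively expect a modest lengthening with age.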